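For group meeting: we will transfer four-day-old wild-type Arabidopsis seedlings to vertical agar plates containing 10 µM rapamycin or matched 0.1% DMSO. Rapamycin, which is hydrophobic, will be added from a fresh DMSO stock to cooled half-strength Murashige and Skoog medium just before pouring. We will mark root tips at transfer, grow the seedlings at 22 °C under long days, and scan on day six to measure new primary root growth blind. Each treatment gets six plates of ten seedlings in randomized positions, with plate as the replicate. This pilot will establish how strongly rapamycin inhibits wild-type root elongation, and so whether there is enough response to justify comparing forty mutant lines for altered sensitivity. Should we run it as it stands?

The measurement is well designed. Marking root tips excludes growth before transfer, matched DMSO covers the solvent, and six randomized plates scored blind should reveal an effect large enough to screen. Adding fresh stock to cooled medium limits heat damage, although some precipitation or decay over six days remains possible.

That possibility exposes one weakness, because total growth cannot say when the roots were inhibited. A root slowed slightly for all six days and one slowed sharply at first, then released, could finish at the same length. The first would offer little for a mutant comparison, while the second could offer a good assay if measured early. Distinguishing them is therefore central to the pilot's purpose.

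First principles do not say which pattern to expect. What has been found experimentally for rapamycin in agar is that its effect on wild-type elongation can be gone within the first two days. Loss from solution may be responsible, but that is unconfirmed, and the observation rests on little evidence across different media. If it holds here, at least four days of normal growth would dilute the response.

The pilot should be revised to include a mark at each root tip every day. The final blind scan will then yield six successive increments, each to be compared with growth on the DMSO plates over the same day. An early deficit followed by matching rates would reveal fading. In that event, the size of the early deficit should decide whether to proceed, and the forty lines should be compared during that period against their own vehicle controls.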